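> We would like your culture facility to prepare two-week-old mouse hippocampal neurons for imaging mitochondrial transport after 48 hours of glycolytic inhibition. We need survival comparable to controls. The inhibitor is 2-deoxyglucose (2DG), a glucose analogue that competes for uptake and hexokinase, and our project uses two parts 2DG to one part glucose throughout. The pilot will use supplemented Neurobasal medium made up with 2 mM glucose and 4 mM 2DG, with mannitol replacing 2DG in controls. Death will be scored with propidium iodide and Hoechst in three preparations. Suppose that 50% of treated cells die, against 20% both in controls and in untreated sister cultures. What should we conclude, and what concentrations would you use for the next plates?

Mannitol controls survive as well as untreated cultures, so neither the medium change, the added osmolarity nor 2 mM glucose alone explains the excess death. Assuming the three preparations agree, 4 mM 2DG is toxic at this glucose concentration. Whether the two-to-one ratio is itself intolerable is a separate question.

A ratio describes competition well when the sugars saturate their targets and the medium holds enough to keep their concentrations steady. Standard Neurobasal contains 25 mM glucose, which meets both conditions. At 2 mM, glucose is near the half-saturation point of the neuronal transporter, a value known for this system, so uptake already has less reserve before any competitor is added. Consumption over 48 hours can also remove a substantial share of such a small supply. Controls may cope with that, while treated neurons fall below the flux needed to survive.

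The instinctive response is to halve both compounds. That preserves the competition while shrinking the glucose supply further, and could worsen death. Lowering 2DG alone would probably help, but abandons the project's ratio. Raising both keeps the ratio, brings uptake closer to saturation and makes depletion negligible.

The strongest objection is that 2DG also traps phosphate and disturbs protein glycosylation, so more could be worse. However, its entry and phosphorylation also face competition from glucose, and should rise much less than proportionally when both sugars increase. This remains a real risk that the pilot cannot exclude. Osmotic stress is a weaker objection, since 10 mM glucose plus 20 mM 2DG is only 5 mM above the medium's usual sugar content.

The pilot therefore shows toxicity under low glucose, without establishing that 48 hours of glycolytic inhibition must kill these neurons. The next plates should use 10 mM glucose with 20 mM 2DG, against 10 mM glucose with 20 mM mannitol. Lactate release should be measured alongside death, so that better survival is not mistaken for success if inhibition has been lost. Improvement seems more likely than not, although full rescue is uncertain.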